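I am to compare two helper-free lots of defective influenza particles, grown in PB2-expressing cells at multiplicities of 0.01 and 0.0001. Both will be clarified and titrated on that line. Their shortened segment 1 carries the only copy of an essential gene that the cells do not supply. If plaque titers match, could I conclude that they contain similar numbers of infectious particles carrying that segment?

I would be letting growth vouch for a component, which overstates quality whenever growth can continue without it. That is the trouble with ordinary segment 1 deletions in these cells. Supplied PB2 makes the segment optional, and very low multiplicity can give normal titers with much less interfering RNA and over tenfold weaker suppression, probably because particles without it multiply.

But that requires the segment to be dispensable, and mine holds a gene needed for growth. A particle lacking it cannot found a plaque, so the plaques count what I was asked about. I will run the usual replicate titrations and, if they agree within assay error, report similar numbers of infectious, segment-carrying particles.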